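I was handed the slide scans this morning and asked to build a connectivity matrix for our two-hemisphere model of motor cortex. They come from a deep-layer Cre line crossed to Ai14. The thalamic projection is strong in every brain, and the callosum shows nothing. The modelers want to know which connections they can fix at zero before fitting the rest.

A fixed zero can never be corrected by fitting, so I need good grounds for one. That bright thalamic route only tells me bundled axons are visible. Ai14 could be missing scattered crossing fibers altogether, and I cannot pick out arrivals in a cortex that is already red. I will request strong Cre-dependent viral GFP in one motor cortex, including large injections, then go through serial sections of its opposite partner as well as the callosum. Until those are back, I will mark the crossed connection as unknown and leave its weight free.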